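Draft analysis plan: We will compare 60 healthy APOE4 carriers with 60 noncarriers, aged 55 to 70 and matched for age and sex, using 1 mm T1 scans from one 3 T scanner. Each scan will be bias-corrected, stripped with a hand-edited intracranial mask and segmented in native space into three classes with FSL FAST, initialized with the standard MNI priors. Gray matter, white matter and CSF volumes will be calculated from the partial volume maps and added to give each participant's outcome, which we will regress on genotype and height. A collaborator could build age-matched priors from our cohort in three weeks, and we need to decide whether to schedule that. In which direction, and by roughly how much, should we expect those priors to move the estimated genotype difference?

Age-matched priors could plausibly change how tissue is labeled. People aged 55 to 70 tend to have larger ventricles and wider sulci than the young adults behind the standard template. Weighted heavily, priors stabilize ambiguous voxels but impose the template's anatomy, and weighted lightly, they let the intensities decide, noise included. You use them only for initialization, so I would expect modest changes even in the separate tissue volumes.

Your outcome, though, adds all three classes. FAST gives every voxel inside the mask gray matter, white matter and CSF fractions that sum to one. Whatever a new prior takes from gray matter, it hands to white matter or CSF. Excellent priors and terrible ones therefore give the same total, which is the number of voxels in the mask times the voxel volume.

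Could the priors reach that total by another route? They could if they shaped the mask, but yours is hand-edited before segmentation. Template registration could matter if you measured in standard space, but you measure in native space. A fourth class left out of the sum would let volume escape, but you have three and keep them all. Even if carriers had more atrophy and were misclassified more often, those errors would cancel within each person. With outcomes, genotypes and heights unchanged, the regression coefficient is unchanged too.

This also means that your outcome is intracranial volume, which largely reflects head size and stays essentially constant as lost brain tissue is replaced by CSF. If you meant to study atrophy, change the outcome to gray matter, or gray plus white matter, with intracranial volume as a covariate.

For the plan as written, expect a shift of zero, apart from rounding. I am as sure of that as of the fractions summing to one, so do not schedule the three weeks.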